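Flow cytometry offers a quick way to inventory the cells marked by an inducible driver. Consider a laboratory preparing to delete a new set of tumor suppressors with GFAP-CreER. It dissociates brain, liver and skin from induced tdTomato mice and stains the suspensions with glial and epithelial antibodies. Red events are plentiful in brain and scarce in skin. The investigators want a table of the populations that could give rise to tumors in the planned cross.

A reporter records recombination in any lineage, but a panel identifies only the lineages it stains. Here, red endothelial cells would disappear among unclassified events. Their rarity offers little protection. GFAP-CreER can reach a small share of skin endothelium, which yields no vascular lesions after Pten and Trp53 loss but almost fully penetrant angiosarcoma when Ptpn12 is lost as well. The survey must therefore examine endothelium as a population of its own.

Begin with mice induced on the experimental schedule and uninduced controls. Sample the target organ and other tissues, including mediastinum, keeping head, extremity and perianal skin separate. Reserve part of every sample for sections, however little fluorescence it shows.

Add CD31 to each panel. The decisive step is to gate live, single, CD45-negative, CD31-positive cells first and then ask how many are red. Because attached glial fragments can mimic double positivity, verify the result in sections. Locate CD31-positive vessels, inspect them in confocal stacks with nuclear ERG, and distinguish lymphatics with PROX1.

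Express labeling as a fraction of endothelial cells at each site. With no positives among N, the 95% upper bound is approximately 3/N. Excluding 0.1% requires about 3,000 endothelial cells, regardless of total events, drawn from several samples and animals because labeling can be patchy.

Where endothelium is labeled, stain for CD31 and Cre together to assess ongoing expression. Watch the tumor cohort for dark skin lesions that might force early euthanasia. Assess any vascular mass by histology, immunostaining and PCR for recombined alleles. Malignancy with CD31 but without PROX1 supports angiosarcoma, and repeating the deletion with an endothelial driver such as Tie2-CreER tests its origin.

This behavior is known from a single, largely FVB line. Other lines, backgrounds and induction ages require their own measurements, and labeling alone does not predict tumors.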